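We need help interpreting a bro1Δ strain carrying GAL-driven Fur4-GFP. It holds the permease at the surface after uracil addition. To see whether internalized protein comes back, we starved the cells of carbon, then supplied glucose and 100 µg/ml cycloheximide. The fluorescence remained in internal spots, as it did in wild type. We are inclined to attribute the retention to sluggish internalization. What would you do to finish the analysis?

The cycloheximide in your refeeding medium is what stands out. At that dose, Fur4 stays inside even in vps37Δ, an ESCRT mutant that recycles it efficiently without the drug. Your internal spots therefore cannot rule out recycling. Wild type offers no reassurance either, as it routes Fur4 to the vacuole anyway.

First, repeat the return experiment with vps37Δ as the positive control.

1. Express Fur4-GFP in galactose for about 90 minutes, then chase for 20 minutes in glucose. This repression is your means of limiting fresh permease.
2. Record radiolabeled uracil uptake, then withdraw carbon until the periphery is dark, usually about 60 minutes.
3. Divide each strain between two flasks. One gets only glucose, and the other gets glucose plus 100 µg/ml cycloheximide.
4. Sample for microscopy and uptake near 3, 10, 30 and 60 minutes. Compute recovery as 100 × uptake / pre-starvation uptake.

Judge recycling from the glucose-only flask. The other flask checks the block in your own strain, which matters because it is documented for just one cargo, mutant and dose, over one hour.

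If the block holds, put it to work.

5. Begin with bro1Δ and wild-type cells displaying Fur4 at the surface. Treat separate portions with 40 µg/ml uracil or cycloheximide, and track them for up to two hours.
6. Graph the cycloheximide data as percentage of starting uptake, on a logarithmic scale, against time. Compare the slopes.

Your internalization model predicts a slower decline in the mutant even with the drug. A normal decline, together with retention in uracil, points instead to recycling, plausibly after failed multivesicular body sorting, though a small internalization defect could go unseen.

Finally, because you are comparing different stimuli, look for independent support. Under the recycling model, surface ubiquitination of Fur4 should be normal, and deleting BRO1 should not make an ESCRT mutant more sensitive to 5-fluorouracil.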